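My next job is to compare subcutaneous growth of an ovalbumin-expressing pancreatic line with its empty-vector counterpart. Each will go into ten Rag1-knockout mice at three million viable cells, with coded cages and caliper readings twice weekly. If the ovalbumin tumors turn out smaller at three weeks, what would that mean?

Biased caliper readings would be the obvious concern, but the coding covers that. What catches my eye is that one graft carries something a host could recognize, so rejection might masquerade as poor growth. In immunocompetent mice, early CD8 responses can slow or eliminate such tumors, and a single 200 µg dose of anti-CD8 at implantation helps them establish.

That attack needs mature T cells, however, and Rag1 knockouts make none. There is no ovalbumin-specific CD8 response to remove.

Smaller tumors would therefore mean that this engineered line grows less well for reasons independent of adaptive immunity. They wouldn't show whether ovalbumin itself or some other difference between the lines was responsible. I'll inject both groups as written, without depleting antibody, and compare their growth curves.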